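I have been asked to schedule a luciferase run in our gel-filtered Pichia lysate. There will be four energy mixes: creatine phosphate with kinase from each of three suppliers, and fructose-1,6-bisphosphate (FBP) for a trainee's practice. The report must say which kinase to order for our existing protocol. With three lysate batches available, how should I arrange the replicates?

Different kinds of candidate will meet one inherited preparation here, and that tends to shortchange those it wasn't designed for. Replication wouldn't cure such a bias. FBP runs through glycolysis, which probably loses small molecules during gel filtration. In crude Pichia lysate it can give about twice the creatine phosphate yield, so rejecting it would call for a fresh, unfiltered preparation.

For that bias to matter, though, my decision would have to involve FBP. I am only ranking three kinases, and however low the FBP wells read, the order of those three stays put.

I'll use the usual lysate, running each mix in triplicate in each batch, which makes 36 reactions plus no-template controls, and compare suppliers within batches.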